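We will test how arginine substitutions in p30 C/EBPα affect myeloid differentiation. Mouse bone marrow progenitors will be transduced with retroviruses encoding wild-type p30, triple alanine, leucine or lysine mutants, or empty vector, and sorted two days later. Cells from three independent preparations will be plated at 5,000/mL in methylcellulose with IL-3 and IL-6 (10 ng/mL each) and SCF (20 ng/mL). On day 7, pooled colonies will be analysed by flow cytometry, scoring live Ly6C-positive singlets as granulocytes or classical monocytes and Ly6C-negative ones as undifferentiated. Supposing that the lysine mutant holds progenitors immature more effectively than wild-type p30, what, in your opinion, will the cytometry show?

The straightforward expectation is that lysine-mutant cultures will contain a larger fraction of Ly6C-negative cells than wild-type p30 cultures, with correspondingly fewer Ly6C-positive granulocytes and classical monocytes. Empty-vector cultures should be mostly differentiated by day 7, and wild-type p30, which itself restrains differentiation, should probably fall between the two. The supposition says nothing about where the alanine and leucine mutants will lie.

What could undo this is that Ly6C is also low on mature non-classical monocytes, which would be scored as undifferentiated. To hide or reverse the difference, they would have to be abundant and preferentially produced in the wild-type cultures. That is unlikely here. Non-classical monocytes arise mainly by further maturation of Ly6C-high monocytes, supported by M-CSF and cues from blood vessels, and a week in methylcellulose with only IL-3, IL-6 and SCF does little to favour that conversion. Some mature Ly6C-low cells, including macrophages, will contribute a background, so the gate is an approximate count of immature cells. However, all constructs share the same medium and timing, and a stronger block at the progenitor stage should add immature cells directly to that gate.

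The straightforward expectation therefore holds. Across the three preparations, the lysine mutant should show a higher Ly6C-negative percentage and a lower Ly6C-positive percentage than wild-type p30.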